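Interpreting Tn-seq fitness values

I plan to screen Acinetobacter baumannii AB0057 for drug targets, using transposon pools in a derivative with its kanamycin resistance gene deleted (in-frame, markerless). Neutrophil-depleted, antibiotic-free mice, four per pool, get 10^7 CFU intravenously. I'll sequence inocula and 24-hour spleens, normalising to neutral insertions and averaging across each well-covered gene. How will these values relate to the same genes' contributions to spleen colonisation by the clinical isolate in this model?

Let's start with what we measure, which is how each gene's mutants change in abundance between inoculum and spleen, relative to neutral insertions in the same background. To carry that over to the clinical isolate, we first need to ask whether deleting the resistance gene changed the biology.

Kanamycin resistance of this kind comes from an aminoglycoside-modifying enzyme, which has no drug to act on in these mice. An in-frame, markerless deletion should also leave neighbouring genes undisturbed. Any small change in overall fitness is shared by every mutant and the neutral reference, so it cancels. To mislead us, the deletion would have to alter which other genes matter in the spleen, and we have no good reason to expect that.

Next, could we lose mutants by chance? If roughly 1% of our 10^7 CFU seeds the spleen, we have about 10^5 founders per mouse. Individual insertions in a complex pool may drop out, but a well-covered gene should be represented by many founders across its insertions and four mice. Intravenous delivery and neutrophil depletion both ease the bottleneck, and the scatter among neutral insertions will show us how much noise remains.

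Finally, we are testing mutants in company. Neighbours can rescue a mutant lacking a shared product, such as a siderophore, and an insertion can affect downstream genes in an operon. These effects can matter for particular hits, but they are unlikely to distort the overall ranking.

So our values should be a good guide to the same genes' relative contributions to 24-hour spleen colonisation by AB0057 in neutrophil-depleted mice. Strongly depleted genes should generally be needed by the clinical isolate too, and neutral ones should generally be dispensable under these conditions. Genes essential for growth in culture will be absent from the pools and go unscored. We can proceed as planned, confirming priority targets with defined, complemented mutants.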